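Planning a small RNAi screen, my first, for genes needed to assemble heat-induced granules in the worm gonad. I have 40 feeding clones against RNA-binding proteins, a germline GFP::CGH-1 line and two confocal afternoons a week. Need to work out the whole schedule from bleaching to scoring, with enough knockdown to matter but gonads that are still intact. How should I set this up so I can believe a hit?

I'd feed from L1 at 20°C, score day-one adults, and repeat any clone that wrecks the gonad with feeding from L4 for 24 to 36 hours. Stay at 20°C even if the GFP is brighter at 24 to 25°C, since warm rearing can nearly abolish large heat-induced granules in the gonad core while oocytes still respond. If the line silences at 20°C, use a knock-in or stain for CGH-1.

For Friday imaging, bleach on Monday, hatch overnight in M9, and plate about 50 L1s per plate on Tuesday, 70 to 72 hours before heating. For Monday imaging, bleach Thursday and plate Friday. Grow sequence-verified clones overnight in LB with ampicillin, and seed NGM containing 1 mM IPTG and 25 µg/ml carbenicillin a day or two before adding worms. Make two plates per clone, one to stay unheated.

Float sealed plates in a 32°C bath for three hours, staggering the starts so you can image each within 15 minutes of removal. Take short stacks of one gonad arm in 15 to 20 heated animals, plus a few unheated ones. Five or six clones plus controls will fill an afternoon, so allow four weeks for the first pass.

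Spend a week beforehand on controls alone, aiming for large core granules in at least 80% of animals on heated empty vector. Every session then needs empty vector with and without heat, plus gfp RNAi to show that germline knockdown is working. Score coded images against a fixed size threshold, because CGH-1 forms small granules without stress. Record core and oocytes separately, along with GFP brightness and gonad shape.

Retest anything that halves the positive fraction. I'd believe a hit that repeats on three separate days with about 30 animals each, retains normal GFP levels and anatomy, and holds up with a nonoverlapping clone or mutant. A second marker such as TIAR-1 tells you whether the granules are gone or just fail to recruit CGH-1. Negatives mean less, since knockdown may be incomplete.

Check for embryos in the uterus as you score, because sperm-depleted animals form large oocyte granules without heat.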